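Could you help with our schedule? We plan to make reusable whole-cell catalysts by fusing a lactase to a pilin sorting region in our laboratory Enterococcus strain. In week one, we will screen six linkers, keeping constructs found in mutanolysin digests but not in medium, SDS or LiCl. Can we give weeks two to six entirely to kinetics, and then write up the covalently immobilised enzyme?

Those five weeks depend on a screen that treats recovery with a structure as proof of being joined to it. When an assay cannot tell a thing from its immediate surroundings, the surroundings get added to its account. Cardiac researchers meet this when an apparent delay in a thin heart wall probably comes from dye glowing in the tissue behind it.

In your screen, mutanolysin will release both linked lactase and any that is wedged in the peptidoglycan. You could pass too many constructs, and spend a month characterising one with no covalent attachment.

Enterococcal pilin can meet all your criteria in cells with no sortase, although nobody knows how often this happens, or whether your fusions will do it. The screen demonstrates only tight association. Make sorting-motif mutants during the initial cloning, and use week two to fractionate each finalist beside its mutant, matching loads by optical density times culture volume. Start kinetics on those whose mutants shift into medium or washes, and describe their anchoring as motif-dependent. For pairs that look alike, allow time for chemical analysis of the linkage before writing "covalent".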